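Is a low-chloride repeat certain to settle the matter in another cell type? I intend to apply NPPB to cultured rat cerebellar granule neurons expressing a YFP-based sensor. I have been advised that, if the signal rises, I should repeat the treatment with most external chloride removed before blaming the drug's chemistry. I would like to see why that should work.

No, it is not certain, but it is the right first test. NPPB raises the signal in mouse hippocampal cultures, and low chloride removes that rise, on evidence from a few cells without pH tracking. In granule neurons, allow for a real rise without presuming one.

Start with the sensor. Both chloride and protons quench YFP, so the signal alone cannot distinguish them. Next, chloride enters passively when membrane voltage exceeds its reversal potential, which at room temperature is

E_Cl ≈ 59 mV × log10([Cl]inside / [Cl]outside).

Cutting external chloride from about 158 to 8 mM initially makes E_Cl roughly 75 mV more positive. Accumulation should then be largely prevented, whether the drug promotes entry or hinders extrusion, while direct acidification or optical interference should remain. The comparison therefore tests dependence on external chloride without identifying the mechanism.

Run vehicle and then NPPB in both normal saline and gluconate-substituted saline with 8 mM chloride. Follow up a rise in both with pH and optical checks, and treat one confined to normal saline as probably chloride.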